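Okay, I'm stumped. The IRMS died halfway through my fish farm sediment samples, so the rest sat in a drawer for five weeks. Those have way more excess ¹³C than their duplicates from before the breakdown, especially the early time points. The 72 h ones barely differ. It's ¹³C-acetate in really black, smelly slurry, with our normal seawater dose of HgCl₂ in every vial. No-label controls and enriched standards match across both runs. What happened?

Almost certainly the mercury failed to stop the microbes, and they kept consuming acetate in the drawer. Black, smelly sediment is rich in dissolved sulfide and FeS, which lock mercury up as insoluble HgS. A normal seawater dose is only about 0.05 to 0.15 mM, while your slurry could hold several millimolar sulfide. The early samples had plenty of labelled acetate left to respire, whereas by 72 h it was probably mostly gone. Your controls and standards clear the instrument.

To confirm it, poison fresh slurry as usual, then add the acetate. Measure replicate vials immediately and after two and seven days and five weeks, alongside spiked autoclaved slurry. Rising excess ¹³C in only the mercury set settles it.

Next time, centrifuge briefly in full, closed tubes and filter the supernatant at 0.2 µm into sterile, gas-tight vials without headspace. Refrigerate them and run them soon. If you need whole slurry, stop it in sealed vials with NaOH to about 0.5 M, which also retains the CO₂, then acidify for analysis. Include blanks, because NaOH picks up carbonate, and expect sediment carbonate to dilute the label. Acidify in a fume hood, since H₂S will come off. I wouldn't just add more mercury, as the demand varies between samples and even heavy doses can fail. Whichever method you use, store a few vials spiked after stopping with every batch. If the IRMS dies again, you can also acidify and transfer the headspace to evacuated Exetainers, leaving the microbes behind.

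At every time point, including zero, also freeze 2 ml immediately, unpoisoned, at −20 °C or colder and measure its labelled acetate. Excess ¹³C in the paired vial should not exceed the labelled acetate lost since time zero multiplied by its labelled carbons per molecule. Exclude and report vials over that limit by more than measurement error. Small failures can still pass, since some carbon enters biomass.

Drop the stored samples from your rate calculations, as no single correction will rescue them. Unfortunately, the first batch was probably also alive until analysis, so check how long those vials waited and whether the time zeros were already enriched. Treat those values as upper limits on the label respired. Even the 72 h agreement may only show that both sets ran out of acetate, so if you need rates, repeat the incubation with extra sampling in the first few hours.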